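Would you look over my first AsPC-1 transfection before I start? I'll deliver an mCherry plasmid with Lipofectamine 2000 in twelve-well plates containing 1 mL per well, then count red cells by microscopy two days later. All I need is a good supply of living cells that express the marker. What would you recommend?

Plan for survival as well as delivery. Lipofection can cost a sensitive cancer line over half its cells, many through caspase-dependent apoptosis, and viewing only the attached layer conceals the damage. Blocking caspases with Q-VD-OPh improves the outcome in AsPC-1. Run matched DMSO and untransfected controls, and count floating cells with attached ones when checking viability. For your working wells, pipette in 2 µL of a 50 mM DMSO stock to reach 100 µM, add the complexes 20 minutes later, and keep the inhibitor there for both days, replacing it whenever you change the medium.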